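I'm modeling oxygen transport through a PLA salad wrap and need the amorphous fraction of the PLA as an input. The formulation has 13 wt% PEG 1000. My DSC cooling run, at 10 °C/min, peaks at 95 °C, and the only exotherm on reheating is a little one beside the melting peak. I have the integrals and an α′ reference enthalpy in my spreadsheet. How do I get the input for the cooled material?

Your 13% PEG, together with the missing cold-crystallization peak, points to α after cooling. PEG lowers the temperature range where α grows, so a 95 °C peak does not establish α′. Nor does the little exotherm, which can reflect α′ acquired gradually during the heating scan. Your spreadsheet could turn a true amorphous fraction of 0.70 into about 0.61, making the wrap seem a better barrier than it is.

1. Check that your integrals run from the melt, use the blend's liquid heat capacity as baseline, and are expressed per gram of PLA actually present. Call them H(T).
2. Confirm that cooling and heating agree just above the glass transition.
3. From cooling alone, calculate X(T) = H(T)/(45.7 + 0.74T − 0.0011T²), with H in J/g and T in °C.
4. Enter one minus the maximum X, leaving out crystals gained on reheating.

At your PEG level, α is inferred from calorimetry, so check a cooled specimen by X-ray diffraction. Also make sure your transport parameters rest on the same enthalpy calibration.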